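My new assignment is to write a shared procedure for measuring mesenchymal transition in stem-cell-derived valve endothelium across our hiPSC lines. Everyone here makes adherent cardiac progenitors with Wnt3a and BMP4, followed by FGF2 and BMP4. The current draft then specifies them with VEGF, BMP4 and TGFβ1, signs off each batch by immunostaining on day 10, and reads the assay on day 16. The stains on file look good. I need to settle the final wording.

First I must make VEGF the only specification factor, at 100 ng/mL in E6 over days 4 to 10, and require that same concentration in controls until readout. The draft's mixture can yield convincing endothelium that later becomes mesenchymal with no stimulus, so we would underestimate induction. BMP4 and TGFβ1 are probably responsible. Their individual contributions and the effects of brief pulses are unknown, so I will exclude both.

Next I will move sign-off to the end of the assay, since scarce ACTA2 at the outset does not establish stability. Each line will need three samples: day 10, day 16 untreated, and day 16 after six days with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 replacing VEGF. To pass, untreated cells must preserve cobblestone morphology, PECAM1 and nuclear NFATC1, with COL1A1, POSTN, CDH2 and TWIST1 near baseline. Older batches get remade unless proven stable.

I will also state that the evidence is limited and outside experience is mixed, which is why nobody may skip this check. The procedure will cover monolayers only.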